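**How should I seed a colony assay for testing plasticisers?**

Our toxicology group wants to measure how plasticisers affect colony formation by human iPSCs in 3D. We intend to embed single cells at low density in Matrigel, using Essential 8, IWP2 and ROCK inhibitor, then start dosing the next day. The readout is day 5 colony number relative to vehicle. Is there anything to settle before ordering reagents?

Put 1% (w/v) serum albumin in the seeding medium along with 10 µM Y-27632 and 2 µM IWP2. Essential 8 is made without albumin, and ROCK inhibitor on its own leaves thinly embedded cells vulnerable. Your vehicle dishes would lose potential colonies before dosing began, leaving small, noisy counts against which to judge toxicity. The albumin and inhibitor pairing protects roughly as well as 10% CloneR, which you could buy to replace those two.

Blend about 3,000 cells in 100 µL of that medium with 100 µL of Matrigel per dish. Once it has gelled for 30–60 minutes at 37°C, add 3 mL more medium. Switch to albumin-free medium at 24 hours, retaining both inhibitors, and then dose. Make that change identically everywhere, because leftover albumin can bind hydrophobic compounds. Compute 100 × colonies / cells plated, then normalise to vehicle.

This doesn't reproduce everywhere, so do an undosed pilot first, with triplicates of each protective additive separately, the two combined, and CloneR.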